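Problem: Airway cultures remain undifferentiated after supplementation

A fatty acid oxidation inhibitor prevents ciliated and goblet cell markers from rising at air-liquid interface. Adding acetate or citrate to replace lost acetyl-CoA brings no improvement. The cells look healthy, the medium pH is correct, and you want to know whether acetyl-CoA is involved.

Run the supplement without inhibitor and assess differentiation before measuring metabolites. At 5 mM, either compound can halt differentiation while supplying acetyl-CoA, conceivably by slowing fatty acid oxidation. If it matches the inhibitor's effect, record the rescue as uninformative and lower the concentration.

In parallel, inhibit SLC25A1 or ATP citrate lyase alone to see whether cytosolic depletion reproduces the failure. Ciliation can fall. If it does not, verify that histone acetylation dropped and attempt knockdown or BMS-303141 before concluding anything. Evidence is limited and laboratories disagree, so test both responses in your system.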